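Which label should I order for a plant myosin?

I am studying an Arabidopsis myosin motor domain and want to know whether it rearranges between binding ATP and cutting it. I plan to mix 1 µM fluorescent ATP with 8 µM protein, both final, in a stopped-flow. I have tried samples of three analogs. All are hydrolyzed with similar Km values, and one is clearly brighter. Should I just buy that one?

Best answer: First compare their diphosphates. Your trace continues past cleavage, and any product that leaves myosin loses its fluorescence enhancement. If cleavage and release quickly follow a slow rearrangement, this loss occurs at the rearrangement's rate and can erase its signal, however bright the dye.

Mix each diphosphate with myosin at several concentrations, fit kobs = kon[diphosphate] + koff, and calculate Kd = koff/kon. Intercepts are imprecise, so confirm koff with an unlabeled ADP chase. Km cannot supply this information.

The fraction of product retained is about [E]/([E] + Kd). With your 8 µM protein, a Kd of 1 µM keeps nearly 90% bound, whereas 30 µM keeps about 20%. Order the analog with the best retention, provided its triphosphate binds several times faster than the following step.

If a slow phase appears, compare it with cleavage measured by quench-flow. Equal rates leave the order unresolved, so repeat with ATPγS bearing the same label, checking that it stays essentially intact. A surviving phase supports a rearrangement before cleavage.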